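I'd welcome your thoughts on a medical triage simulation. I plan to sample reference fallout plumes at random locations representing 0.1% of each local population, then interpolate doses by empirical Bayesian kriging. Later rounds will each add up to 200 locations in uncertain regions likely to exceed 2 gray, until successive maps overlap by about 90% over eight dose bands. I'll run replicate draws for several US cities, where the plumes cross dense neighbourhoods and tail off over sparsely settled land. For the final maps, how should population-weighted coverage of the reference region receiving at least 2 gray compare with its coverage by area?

The comparison depends on where the measurements fall. Sampling 0.1% of each local population gives about ten points per square kilometre at 10,000 residents per square kilometre, but only one per hundred square kilometres at ten residents per square kilometre. Kriging will therefore locate the 2 gray boundary well in dense neighbourhoods. In the rural tail, a narrow plume can pass between samples and be smoothed below the threshold. Later rounds help, but they favour places already suspected of high doses. The missed land will thus tend to hold few people.

One concern is that 90% agreement between successive maps measures stability, so sampling might stop while the map is still improvable. To reverse the comparison, however, the remaining omissions would have to be more densely populated than the exposed region as a whole. That is unlikely when populous places are the best sampled from the outset. Early stopping would mainly leave the sparse tail unfinished, widening the gap between the two measures. Extra rounds on a few runs would show how much area remains recoverable.

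A dense neighbourhood lying just inside the 2 gray contour could also be misclassified, costing many people for little area. This might affect an individual draw, but close sample spacing keeps such boundary errors narrow, so it is unlikely to dominate across cities.

Population-weighted coverage of the reference region receiving at least 2 gray should therefore generally exceed coverage by area. The gap should be largest where a long plume tail crosses nearly empty land, and smallest where settlement is fairly uniform. Area coverage will probably also vary more between draws. Population coverage is the more relevant measure for triage, with the people missed concentrated along the margins and rural tail.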